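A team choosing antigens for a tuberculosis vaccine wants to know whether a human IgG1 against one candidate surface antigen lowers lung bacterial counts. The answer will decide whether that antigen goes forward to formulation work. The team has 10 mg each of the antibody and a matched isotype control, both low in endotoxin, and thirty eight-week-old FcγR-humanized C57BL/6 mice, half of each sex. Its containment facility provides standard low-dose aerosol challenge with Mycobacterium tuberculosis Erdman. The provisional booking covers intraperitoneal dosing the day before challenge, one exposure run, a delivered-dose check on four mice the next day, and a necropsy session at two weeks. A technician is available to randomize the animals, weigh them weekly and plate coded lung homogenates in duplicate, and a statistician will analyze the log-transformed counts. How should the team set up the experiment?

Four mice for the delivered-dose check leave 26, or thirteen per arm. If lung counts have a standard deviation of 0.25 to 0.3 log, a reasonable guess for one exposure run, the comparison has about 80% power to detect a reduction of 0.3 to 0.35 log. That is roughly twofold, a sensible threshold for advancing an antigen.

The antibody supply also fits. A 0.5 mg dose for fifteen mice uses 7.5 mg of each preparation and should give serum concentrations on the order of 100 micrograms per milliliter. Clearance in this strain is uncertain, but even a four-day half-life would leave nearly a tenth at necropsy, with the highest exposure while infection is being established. Whether one dose suffices depends on the necropsy date, however. If clearance is uncertain in this strain, is the course of infection any better established? General principles raise that question without answering it. Only experiments on the line have indicated that its lung burdens can be lower than wild type at two weeks, even untreated, and broadly similar by four. Support for this is limited and the mechanism is unexplained, but low control counts could leave a useful antibody little room to show an effect.

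The team should rebook the harvest for about three weeks and divide the antibody into 0.25 mg the day before challenge and 0.25 mg on day 10, with the isotype given identically. That covers the longer interval from the same supply. Mice should be randomized within sex, and the decision based on the difference in mean log lung counts and its confidence interval. If isotype counts lie too near the detection limit to reveal a twofold fall, the result should be called inconclusive.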